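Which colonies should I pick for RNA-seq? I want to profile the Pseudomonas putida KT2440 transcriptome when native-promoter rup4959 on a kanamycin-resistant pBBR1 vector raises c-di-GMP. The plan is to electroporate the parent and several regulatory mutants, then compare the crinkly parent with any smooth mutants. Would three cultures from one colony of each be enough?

Three cultures would share any plasmid defect in their founder, and an inactive rup4959 gives smooth colonies by itself. Deliver the construct by triparental mating, since rearranged versions have been described following electroporation but not conjugation.

Sequence the plasmid from smooth candidates. Cure them without kanamycin, confirm by extraction that sensitive colonies lack plasmid, and mate it back in. Read 50 or more streaks on kanamycin LB after 48 hours at 30°C, because occasional mutants split into two types. Extract RNA from independent exconjugants of those that stay smooth with a verified plasmid.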